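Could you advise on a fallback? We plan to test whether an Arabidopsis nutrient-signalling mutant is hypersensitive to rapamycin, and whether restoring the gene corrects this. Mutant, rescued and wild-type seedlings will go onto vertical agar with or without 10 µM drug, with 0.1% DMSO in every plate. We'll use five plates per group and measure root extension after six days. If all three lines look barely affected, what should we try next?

Most people would ask whether the solvent is confusing the comparison, but yours is equal throughout. I'm more concerned that you disturb a living system and assess it only much later. Whenever the disturbance can wear off, a strong initial effect may pass for a weak one.

Neuroscientists meet this after destroying serotonin fibres in a patch of rat cortex. Three months on, serotonin can be normal again, probably through regrowth, and a successful lesion looks like a failure.

Your equivalent of the lesion is the early slowing of the root. If normal elongation resumes, every further day shrinks the proportional differences between lines. You could dismiss a real phenotype and have nothing against which to judge rescue.

Inhibition by 10 µM rapamycin on solid medium can be over within one or two days. Precipitation may be responsible, so I wouldn't add more. The evidence is thin and concerns wild type, which means you should follow all three lines.

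Mark tips on the back of the plate at transfer and every 24 hours, then scan on day six and trace between marks. For each line and day, divide mean treated growth by mean solvent growth. Use this run to choose one window in which the drug is active, probably the first two days. Then repeat, testing the line-by-treatment interaction on log growth in that window, accounting for plate.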